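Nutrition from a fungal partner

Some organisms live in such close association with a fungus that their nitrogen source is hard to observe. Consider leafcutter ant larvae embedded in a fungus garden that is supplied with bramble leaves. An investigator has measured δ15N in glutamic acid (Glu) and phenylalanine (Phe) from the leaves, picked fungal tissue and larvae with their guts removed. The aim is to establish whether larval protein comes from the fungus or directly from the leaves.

The choice of calculation depends on whether the recipient preserves the δ15N of the Phe it receives. Plants nourished by fungi do not. Their Phe becomes much heavier, probably through phenylpropanoid synthesis, and this conceals the trophic rise in Glu. Here the recipient is an insect, in which Phe changes little and Glu gains about 7–8‰ over the diet. The conventional calculation therefore applies:

TP = (Glu − Phe + 8.4)/7.6 + 1

Calculate this trophic position for all three materials, using separate colonies as replicates. The leaves should lie near 1, and a fungus digesting them should lie near 2. Larvae drawing their protein from the fungus should stand one level higher, near 3, whereas larvae using leaf protein directly should be near 2. Intermediate values suggest a mixture, provided that the departure exceeds analytical error and variation among colonies.

As a routine check, confirm that larval Phe is close to that of the foods. The trophic positions can then be reported without further adjustment.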